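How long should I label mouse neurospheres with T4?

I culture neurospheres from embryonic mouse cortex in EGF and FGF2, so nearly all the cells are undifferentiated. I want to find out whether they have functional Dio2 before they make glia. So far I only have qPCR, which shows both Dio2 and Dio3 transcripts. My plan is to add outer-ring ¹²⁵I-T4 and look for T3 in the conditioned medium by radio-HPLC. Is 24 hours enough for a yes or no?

No labeling time would make a "no" trustworthy. Dio3 can consume new T3, and precursors may also keep it inside. Young cerebral organoids can give blank medium despite active enzyme. Whether mouse spheres do so is uncertain, and you can check by assaying sister cultures as sonicates.

Sonicate washed spheres on ice in 0.1 M phosphate with 1 mM EDTA and 0.25 M sucrose. Set aside a protein sample, then add 20 mM dithiothreitol. Try 50–100 µg protein in 200 µL with 1–2 nM T4 and 100,000 cpm of tracer purified that day. Be sure to add 10 nM nonradioactive T3, which keeps Dio3 from removing as much of your signal.

Give samples and no-tissue controls 1–3 hours at 37°C, staying linear and below 20% conversion. Add two volumes of cold methanol to the whole tube, spin, and run the extract. Activity equals twice the background-corrected T3 fraction times pmol T4, per mg protein per hour.

A signal that 100 nM T4 suppresses and 1 mM propylthiouracil largely spares shows Dio2 capacity, whatever the medium says.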